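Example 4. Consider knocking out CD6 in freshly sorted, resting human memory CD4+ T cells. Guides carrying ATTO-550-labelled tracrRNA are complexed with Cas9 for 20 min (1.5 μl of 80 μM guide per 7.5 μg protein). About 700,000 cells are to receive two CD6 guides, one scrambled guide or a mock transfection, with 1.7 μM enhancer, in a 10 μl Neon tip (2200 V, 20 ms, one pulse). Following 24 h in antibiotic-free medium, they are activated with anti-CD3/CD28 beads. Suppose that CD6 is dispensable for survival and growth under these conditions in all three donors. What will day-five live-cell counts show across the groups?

Follow the 700,000 cells from the tip to the count. The largest losses come from the pulse and recovery, and all groups share these provided your mock is also pulsed. Survivors then receive the same beads and expand.

You might worry that two guides bring more toxic cargo or compete for entry. Your ratio is about 120 pmol guide to 46 pmol Cas9, so the protein should be well loaded, and this is an ordinary dose. Even doubling it should matter much less than the pulse. Reduced uptake would lower editing without costing cells, and ATTO-550 lets you check delivery.

Once inside, the CD6 complexes cut DNA while the scrambled one does not, so some cells could arrest or acquire chromosome damage. However, these cuts are at one locus, and the resting cells have a day before activation, plus a day or more before dividing, to repair them. I would roughly expect a cost of up to 10–20%, whereas a clear separation would need considerably more.

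Expect broadly similar day-five live-cell counts in all three groups within each donor, perhaps slightly lower with the CD6 guides. Differences between donors will probably be larger, and a small dip would not show that the cells need CD6.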